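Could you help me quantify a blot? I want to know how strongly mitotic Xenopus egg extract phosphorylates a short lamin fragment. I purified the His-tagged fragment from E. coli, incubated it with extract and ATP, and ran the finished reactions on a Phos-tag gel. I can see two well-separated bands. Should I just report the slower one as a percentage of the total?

That percentage could include phosphate added by E. coli, even to a fragment lacking a kinase domain. How common this is remains unclear, so run your stock alone, with and without phosphatase. If a slow band collapses, dephosphorylate the batch with untagged alkaline phosphatase, provided your kinase needs no priming phosphate. Then repurify on Ni-NTA so the phosphatase cannot oppose the extract. Either way, repeat the assay with a complete reaction stopped at time zero. Calculate f = slow/(slow + fast) and report f(end) − f(zero), since even treated protein may start partly shifted.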